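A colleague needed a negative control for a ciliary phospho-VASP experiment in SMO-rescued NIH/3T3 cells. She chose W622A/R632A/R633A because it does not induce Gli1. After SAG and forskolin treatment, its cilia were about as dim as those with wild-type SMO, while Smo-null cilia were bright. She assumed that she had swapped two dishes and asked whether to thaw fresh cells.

Choosing a control by its Gli1 defect is common, but it assumes that transcription and reporter suppression fail together. This mutant can lose the first and keep the second, so dim cilia are no evidence of a swap. She should use A635S, designed to make the pseudosubstrate a substrate, and expect weakened suppression. She should measure Gli1 and phospho-VASP separately at matched ciliary SMO levels, and report both. Results differ among labs, so she should check both mutants against her own null and wild-type cells.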